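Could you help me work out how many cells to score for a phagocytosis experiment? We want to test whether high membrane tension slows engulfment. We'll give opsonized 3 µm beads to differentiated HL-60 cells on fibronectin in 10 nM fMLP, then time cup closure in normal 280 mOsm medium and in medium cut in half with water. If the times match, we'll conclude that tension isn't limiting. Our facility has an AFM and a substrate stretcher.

Adherent, fMLP-stimulated HL-60 cells at 140 mOsm keep their polarity and have no detectably greater tether force. Matching closure times could therefore mean that tension barely changed, however many cells you score. At 70 mOsm, expect about 50% more force, or twice the tension, along with loss of polarity.

Other groups' results are not all alike, so find the dose for your own cultures first. Pull tethers from the same cells before, right after and five minutes after adding one volume of water or three. Hold fMLP at 10 nM and run an isotonic addition alongside. Keep your planned dose if it raises force. If only three volumes work, test smaller additions and choose the gentlest effective one. If neither works, check the assay and try stretching.

Next, run a bead pilot under that condition and use the variation in closure times between independent preparations to set your sample size. Since water alters more than tension, confirm any slowing with a 40% radial stretch on fibronectin-coated PDMS, against cells plated on pre-stretched PDMS.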